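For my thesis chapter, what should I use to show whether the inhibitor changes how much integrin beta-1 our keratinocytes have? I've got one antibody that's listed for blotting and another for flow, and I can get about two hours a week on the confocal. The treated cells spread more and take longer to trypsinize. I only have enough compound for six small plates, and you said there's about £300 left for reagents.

Use the western as your main measure, since your question is how much integrin beta-1 the cells have. You can lyse directly on the plate, which matters here: treated cells need longer in trypsin, so a flow comparison could be biased by unequal cleavage or recovery.

I would use the six plates as three independent vehicle and inhibitor pairs, on separate passages. If vehicle plates are extra, as they need no compound, you can stretch to six pairs.

- Test the antibody and its linear range on untreated cells first. Check whether it needs nonreducing conditions, as some integrin antibodies do.
- Match density, calcium and solvent, and harvest at about 70% confluence, because differentiation lowers beta-1.
- Rinse and scrape each 35 mm plate into about 100 µL of 1% SDS lysis buffer with protease inhibitors. Shear, measure by BCA and load 10 to 20 µg on an 8% gel.
- Normalize to a total protein stain, since actin may change with spreading. Quantify the mature band near 130 kDa and the precursor near 110 kDa, separately and together.
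- Plot each pair, and report the fold change with its confidence interval.

Put a small coverslip in each plate and remove it for fixation before lysis. Your confocal time is well spent on beta-1 and phalloidin staining, showing distribution and cell area. The flow antibody may work for this, but try it on untreated cells. The £300 should cover the stains and a secondary.

Flow is the better choice if your claim becomes specifically about surface levels. In that case, use identical detachment conditions for both groups, check on untreated cells that the epitope survives, and include a viability dye.

An unchanged blot would still be useful, because stronger adhesion can come from integrin activation or clustering. Resistance to trypsin in keratinocytes can also reflect alpha-6 beta-4, so save leftover lysate.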